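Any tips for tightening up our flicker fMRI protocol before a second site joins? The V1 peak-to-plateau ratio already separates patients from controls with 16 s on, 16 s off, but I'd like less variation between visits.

I'd keep the 16 s on, 16 s off timing, since it works, and standardise the stimulus first. Match luminance, contrast, visual angle and room lighting, and verify timing with a photodiode. Check that both displays can produce your flicker rate in whole frames.

Ratios amplify noise, so use fixed windows instead of the single highest point, roughly 5 to 8 s for the peak and 13 to 18 s for the plateau. Check on existing data that these preserve the separation, and report both components too. Aim for 16 to 24 blocks over two or three runs, and reuse each person's independently defined V1 region across visits.

Also measure the undershoot 6 to 10 s after the flicker stops, and check that it recovers before the next block. Undershoot can accumulate during stimulation and lower the plateau, so account for it before interpreting the ratio as adaptation.

Add an easy fixation task to catch drowsiness, scan at the same time of day and point in the session, and keep caffeine, nicotine and medication timing consistent. Match TR, TE, voxel size and preprocessing across sites.

To see where effort will pay, compare variation between runs with variation between visits. If they're similar, collect more blocks. If visits differ much more, concentrate on setup and participant state.

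Before launch, scan about five people twice at each site, and have both sites recruit patients and controls so that scanner and diagnosis aren't confounded.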